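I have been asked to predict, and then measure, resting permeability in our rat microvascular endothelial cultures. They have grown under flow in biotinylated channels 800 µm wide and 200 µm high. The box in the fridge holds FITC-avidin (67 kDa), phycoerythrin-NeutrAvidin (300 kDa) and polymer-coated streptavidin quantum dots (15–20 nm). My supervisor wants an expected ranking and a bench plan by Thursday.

The polymer-coated dots stand out, because they appear to travel through cell bodies while the proteins use junctions. Their amphiphilic coat might explain this, though that is unproven. I can rank by size only within one route, so I predict dots first, at around four times avidin, and the large protein last. Putting the dots last could make my estimate over tenfold too low.

I will start in cell-free channels, checking that fluorescence is linear with concentration and that binding capacity far exceeds what I will deliver. With cells, I will perfuse about 0.1 µM tracer in 1% albumin and record luminal intensity I₀. Then I will image the substrate every two minutes for about twenty minutes, briefly flushing out free tracer each time.

Captured signal I accumulates, so its slope gives P = (dI/dt)(V/A)/I₀. Both intensities must represent amounts in the same segment. For width a and height b, V/A = ab/[2(a+b)], which here is 0.008 cm. Using seconds gives me cm/s.

Next I will lay the deposits over cell outlines and nuclei. I expect diffuse dot signal that spares nuclei. Resting protein deposits will be faint, so I will finish with 10 nM platelet-activating factor, looking for avidin along junctions and the large protein at three-cell corners. Only the proteins will inform my account of junctional selectivity.

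Dots stuck in thin cytoplasm would spare nuclei too. Their permeability therefore stays "apparent" until cell removal or a biotin-free control confirms capture. I will also stain the glycocalyx with lectin, since losing it may raise dot flux severalfold with little change in avidin. I could strip it with 10 µM peroxide, remembering that peroxide may do other things.

My forecast rests on narrow evidence, without convection across the wall, and I will not extend it to other coatings or intact vessels.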